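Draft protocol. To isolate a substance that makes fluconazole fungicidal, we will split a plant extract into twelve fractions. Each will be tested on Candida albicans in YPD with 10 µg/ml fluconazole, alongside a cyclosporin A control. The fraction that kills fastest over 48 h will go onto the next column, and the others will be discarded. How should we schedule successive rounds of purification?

Comments. Your timetable rests on an irreversible choice made from the initial speed of a response. Under sustained or repeated stress, responses often wane, and they need not wane equally. Flies given weak shocks can resist later shocks that would ordinarily trigger seizures, possibly through depletion of transmitter vesicles, and some genotypes change far more than others.

If your fractions differ in that way, you could purify a briefly effective substance and throw away a durable one. This is untested for the extract, but your control shows the pattern. With fluconazole, cyclosporin A can equal brefeldin A at 24 h and then allow regrowth by 72 h, when brefeldin counts remain at the detection limit. The reason is unknown. Kill rate is therefore the wrong guide, and each round needs about five days of assay.

1. Store every fraction until the final plates are read.
2. Plate washed cells on drug-free agar at 0, 24, 48 and 72 h, including 100 µl undiluted.
3. Allow two days for colonies before booking the column.
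4. Advance the fraction with the greatest net kill at 72 h, treating any below detection as tied.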